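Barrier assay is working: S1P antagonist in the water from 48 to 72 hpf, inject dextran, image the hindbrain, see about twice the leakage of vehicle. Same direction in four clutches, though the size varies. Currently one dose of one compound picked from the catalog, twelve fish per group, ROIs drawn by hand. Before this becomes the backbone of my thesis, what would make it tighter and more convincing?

The biggest gain is showing that the leak comes from the intended receptor.

1. Check your compound's selectivity in fish, since catalog labels are mammalian. VPC23019 appears to block zebrafish S1P receptors broadly, while TY52156, sold for S1PR3, appears selective for S1pr1. Inject each receptor's mRNA separately and see which overexpression phenotypes your drug rescues. Run four or five doses, and add a structurally unrelated antagonist checked the same way.
2. Confirm genetically with a mutant or F0 crispants, probably starting with s1pr1.
3. Blind the files and automate ROIs using a vessel reporter mask.
4. Normalize parenchymal to luminal fluorescence and fix the interval after injection, say 30 minutes, since injection volume and timing both add variation.
5. Check heart rate, flow, edema and vessel anatomy, because these can alter apparent leakage.
6. Treat clutch as the replicate, with paired sibling controls. Twelve fish per group is reasonable, and your four clutches can guide a power calculation.

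Start with blinded reanalysis of your existing images, which needs no new fish.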